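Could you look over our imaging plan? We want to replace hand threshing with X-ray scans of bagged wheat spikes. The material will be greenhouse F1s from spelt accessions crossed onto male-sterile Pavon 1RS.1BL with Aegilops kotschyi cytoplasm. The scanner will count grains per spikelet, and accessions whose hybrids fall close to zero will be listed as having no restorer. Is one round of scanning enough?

Plan on two rounds, because even a perfect grain count can misclassify the parent. Some spelts give almost empty F1 spikes with this tester, yet set around 2 grains per spikelet after one backcross, with no change in 1B dosage. Pollinate your near-zero F1s with the maintainer, select 1B/1RS.1BL offspring, and scan their bagged spikes alongside sterile, single-copy restorer and normal-cytoplasm controls. Recovery demonstrates restoration in that background, while each proposed hybrid needs its own scan. Label the near-zero accessions "awaiting backcross" and issue the list after round two.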